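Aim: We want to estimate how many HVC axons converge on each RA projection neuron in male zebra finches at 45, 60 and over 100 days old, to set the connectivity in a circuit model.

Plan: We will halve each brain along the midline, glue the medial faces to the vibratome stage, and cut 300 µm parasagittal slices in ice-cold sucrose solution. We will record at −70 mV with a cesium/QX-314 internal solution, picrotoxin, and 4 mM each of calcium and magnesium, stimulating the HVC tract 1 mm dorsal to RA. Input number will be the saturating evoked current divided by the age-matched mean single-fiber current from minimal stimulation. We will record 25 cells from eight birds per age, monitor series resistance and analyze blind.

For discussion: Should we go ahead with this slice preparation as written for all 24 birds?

Our saturating current will include only those axons that run unbroken from the electrode to the recorded cell. That means staying inside a 300 µm slab for at least a millimeter. An axon starting at mid-depth leaves the slice over that distance if it runs just nine degrees out of plane, and the cells we patch will usually be near a cut surface. HVC and RA lie at broadly similar distances from the midline, so parasagittal is a sensible orientation, but gluing down the medial face doesn't ensure that we follow a curving, spreading tract.

We would get little warning of this loss. Surviving fibers would give normal unitary currents, and the response would still reach a convincing plateau. We would simply calculate too few inputs. If the tract's geometry changes between 45 days and adulthood, unequal losses could also resemble pruning or conceal it. Blinding and more cells would not correct either error.

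Other contributions to the current worry us less. LMAN inputs act largely through NMDA receptors, which should pass little current at −70 mV in 4 mM magnesium. Picrotoxin removes fast inhibition, and the high divalents should restrain the recurrent excitation it might otherwise release. Cesium, QX-314 and series resistance monitoring reasonably limit clamp errors, while age-matched unitary currents account for individual fibers strengthening with development.

We are fairly sure that slicing will cause some undercounting, though we can't yet say how much, and an age bias is only a possibility. The undercount matters in itself because our model will treat these numbers as the actual connectivity.

We should therefore hold off on committing all 24 birds and first check the preparation in a couple of birds at each of the youngest and oldest ages. We will label HVC with an anterograde tracer in vivo, cut as planned, and examine serial slices to estimate what share of the fibers entering RA stay in the same slice back to the stimulation site. If most do at both ages, we can proceed with this cut, and otherwise we will tilt the block to follow the labeled tract. Either way, our counts should enter the model as lower bounds.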